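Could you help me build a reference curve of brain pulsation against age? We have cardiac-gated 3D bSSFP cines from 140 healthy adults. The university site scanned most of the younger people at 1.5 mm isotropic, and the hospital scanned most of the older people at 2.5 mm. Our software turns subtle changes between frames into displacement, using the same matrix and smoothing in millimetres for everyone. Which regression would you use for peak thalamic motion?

Fit the 1.5 mm scans alone first, over the ages they cover. Phase-based optical flow can overestimate displacement with voxels coarser than about 1.8 mm, despite matched matrix and smoothing, so pooling could manufacture an age effect. It infers motion from intensity, and fluctuating mixtures of tissue and cerebrospinal fluid may register as movement.

That explanation is untested, and no correction factor exists. Before adding the hospital data, scan volunteers twice at each resolution and compare the resolution difference with scan-rescan variability. If it is larger, extend the curve by scanning older adults at 1.5 mm.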